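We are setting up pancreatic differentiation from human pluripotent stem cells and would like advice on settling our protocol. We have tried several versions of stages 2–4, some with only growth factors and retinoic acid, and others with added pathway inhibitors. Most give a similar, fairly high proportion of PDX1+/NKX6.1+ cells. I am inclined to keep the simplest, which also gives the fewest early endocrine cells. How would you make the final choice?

Measure CDX2 inside the PDX1+/NKX6.1+ population, then let endocrine output choose among the best candidates. In recipes lacking BMP inhibition, apparently good progenitors can carry an intestinal program and yield almost no beta-like cells. Having few early endocrine cells offers no protection.

1. Stain all three markers in one tube when stage 4 ends, including definitive endoderm as a negative control.
2. Plot CDX2 against NKX6.1 and express triple-positive cells as a percentage of all double-positive progenitors. Overall CDX2 is misleading because productive cultures may have it in NKX6.1-negative cells.
3. Shortlist versions with many progenitors and little overlap. No universal cutoff exists.
4. Where overlap is heavy, try Noggin at 50 ng/mL for the whole of stages 2–4, checking that progenitor numbers survive. Support for this fix is narrow, so verify it in your lines.
5. Put the shortlist and your original recipe through one common induction, and compare C-peptide+/NKX6.1+ yields.

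Do not skip that last step. A stage 2 pulse of 100 nM LDN193189 can look as clean as sustained Noggin while leaving yield unimproved.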